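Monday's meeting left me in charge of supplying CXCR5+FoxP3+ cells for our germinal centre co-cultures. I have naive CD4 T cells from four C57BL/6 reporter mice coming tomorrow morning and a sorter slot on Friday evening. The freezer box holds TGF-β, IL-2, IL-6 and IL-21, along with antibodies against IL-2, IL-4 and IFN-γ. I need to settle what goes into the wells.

The usual route would be to induce Tregs with TGF-β and IL-2, then push CXCR5 with IL-6, IL-21 and anti-IL-2, but that push strips away culture-induced FoxP3. Tregs taken from immunised mice withstand IL-6 and IL-21, whereas mine would mostly end up with CXCR5 alone.

I don't need a second stage, because TGF-β switches on both markers. The cells' own IL-2 sustains FoxP3, and adding more would hold CXCR5 down. All three IL-2 and cytokine boosts therefore stay out of my production wells.

Tomorrow I'll put 4×10⁴ cells in 200 µL complete RPMI into flat-bottom 96-well plates coated with anti-CD3 and anti-CD28 (2 µg/mL each). TGF-β goes in straight away at 5 ng/mL, with anti-IFN-γ and anti-IL-4 at 10 µg/mL each, all subject to titration. Then I leave them until Friday evening, which is day 3.5.

I'm hoping for 40% or more double-positives, though that figure comes from a single lab. Before handing anything over, I'll confirm FoxP3 intracellularly and check suppression of IgG1 switching.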